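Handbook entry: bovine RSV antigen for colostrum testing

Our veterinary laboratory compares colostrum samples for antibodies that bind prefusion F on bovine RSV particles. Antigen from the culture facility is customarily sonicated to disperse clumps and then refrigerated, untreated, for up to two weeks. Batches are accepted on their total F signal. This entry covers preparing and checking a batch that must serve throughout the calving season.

Omit sonication, and use or fix the antigen on harvest day. Untreated F can refold irreversibly while total F looks unchanged. On human RSV A2, the prefusion form is nearly gone after three refrigerated days. That timing and the amounts below have limited support even for A2, so establish them for bovine virus.

1. Confirm that your detectors recognize bovine F. You need one prefusion-specific antibody, such as AM22, and one that binds both forms, such as motavizumab. The capture antibody must block neither, or the comparison will mislead.

2. Titrate antigen beside stabilized prefusion protein in a sandwich ELISA. For each detector, choose a linear-range absorbance and multiply the corresponding standard concentration by the sample's dilution factor at that absorbance. Divide the prefusion concentration by the total. This ratio separates conformation from quantity.

3. Compare harvest times by the ratio, starting around 60 hours after infection. Scrape and clarify cold, then measure immediately, because delay costs prefusion F.

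4. Fix fresh portions for 12–24 hours at room temperature, keeping an untreated control. Use a formaldehyde series that extends beyond 0.016–0.18% on both sides and includes 0.05%. Fixation cannot rescue protein that has already refolded.

5. Select the middle of the range that retains both a high ratio and total F. Too little fixative allows decay, while too much abolishes binding. Record whether percentages mean formaldehyde or formalin, since they differ almost threefold.

6. Dialyze into 550 mM sodium chloride, because low salt may trigger refolding, and store aliquots at −80 °C. Verify inactivation separately, since antibody binding says nothing about infectivity.

7. Compare fresh, aged and fixed aliquots across the season. Losing only the prefusion signal indicates refolding, provided that detector still binds the standard. Losing both signals suggests overfixation, lost antigen or failed capture.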